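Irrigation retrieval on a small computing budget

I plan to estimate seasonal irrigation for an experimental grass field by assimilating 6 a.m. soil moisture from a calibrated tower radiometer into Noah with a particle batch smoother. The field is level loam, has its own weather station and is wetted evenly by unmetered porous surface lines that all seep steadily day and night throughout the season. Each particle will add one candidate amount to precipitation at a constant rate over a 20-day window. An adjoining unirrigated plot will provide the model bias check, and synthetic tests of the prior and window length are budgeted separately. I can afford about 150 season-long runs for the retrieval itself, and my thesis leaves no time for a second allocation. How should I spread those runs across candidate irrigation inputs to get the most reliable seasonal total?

Your lines seep constantly, so a constant candidate rate is a good match. With pulsed irrigation, a 6 a.m. observation would depend heavily on the time since watering, and you would need to spend particles on schedules. Here you don't. Level ground, even wetting and local weather also leave little reason to spend them on spatial patterns or rainfall errors.

The mismatch is where the water enters. Noah sends the vegetated fraction of precipitation into a canopy store before the excess drips to the soil, whereas your lines deliver beneath the leaves. That store is small, typically about half a millimeter, but a continuous drizzle refills it all season. An input of 5 mm a day is only about 0.2 mm an hour, which wet grass can readily evaporate in daylight. Much of the daytime addition could therefore disappear without reaching the layer your radiometer senses.

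The wet model canopy also transpires less, which offsets part of the loss. But that saving is spread through the root zone, so it need not restore surface moisture. I would expect the smoother to compensate by choosing too much irrigation. I am confident about the mismatch, and less so about the size of the resulting bias. Your unirrigated plot cannot reveal it because it gets no artificial drizzle, and synthetic tests will miss it if their truth is also generated through precipitation.

Drainage is the other relevant loss. If the loam stays wetter than field capacity, extra input increasingly leaves from below while barely changing surface moisture. That would leave the upper end of your estimate weakly constrained, however closely you spaced the candidates.

Before using the allocation, add the irrigation to the water reaching the ground, after interception, leaving real rain unchanged. Confirm over a few rainless model days that it no longer fills the canopy store. Then spread the roughly 150 runs evenly from zero to a generous upper limit for the lines, holding each rate constant all season. A range of 0 to 15 mm a day gives steps of about 0.1. Weight those same runs in each 20-day window and sum the weighted amounts for your seasonal total.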